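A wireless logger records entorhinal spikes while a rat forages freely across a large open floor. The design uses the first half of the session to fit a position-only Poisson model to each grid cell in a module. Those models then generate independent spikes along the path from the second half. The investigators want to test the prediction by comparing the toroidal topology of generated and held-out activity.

The customary test evaluates both datasets at the same random times, but this favors the model even with perfectly separated training data.

To see why, write total activity as expected activity plus counting noise. A module's fields tile the floor, so the model's expected total is nearly constant. Its highest totals therefore select noise, which random sampling largely avoids. In the animal, shared oscillations also move the expected total. High totals probably mark reliable patterns at oscillation peaks, whereas random times include many faint patterns and largely lose the torus.

Since each rule suits a different source, the test needs both. From each dataset's movement periods, extract 15,000 random vectors and its own 15,000 most active vectors. Compute barcodes through H2 after identical reduction to six principal components and 1,200 density-selected points.

The argument also predicts a control. Multiplying all fitted rates by one rectified, unit-mean cosine sum at the recorded spectral peaks should make the model prefer high-activity selection too. Run it under both rules, repeat about 20 times, and report any reversal.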